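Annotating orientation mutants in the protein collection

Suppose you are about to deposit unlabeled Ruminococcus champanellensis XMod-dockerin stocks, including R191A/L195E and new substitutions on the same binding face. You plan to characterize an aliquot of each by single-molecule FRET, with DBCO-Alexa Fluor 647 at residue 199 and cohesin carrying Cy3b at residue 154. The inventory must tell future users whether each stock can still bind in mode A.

1. Record FRET results as properties of the labeled aliquot only. The acceptor label biases R191A/L195E against mode A: the peak is absent, although that mode remains the majority in dye-free pulling. Whether the new substitutions behave likewise is undetermined, so test each one.
2. Run every mutant both labeled and unlabeled by atomic force microscopy. This is the essential step, since using one readout separates the label's effect from assay differences. Two FRET peaks in wild type are no substitute, because both persist with this label.
3. Match the buffer and binding time to the stock's expected use as far as possible, and log both. Fractions from brief contacts may differ from those in solution.
4. Retract at 400 nm/s with site-specific tethers, retaining curves with ddFLN4 marker unfolding from both partners. This filters out nonspecific adhesion.
5. Assign high-force ruptures to mode A, together with low-force ruptures after XMod unfolds. Omitting the latter undercounts it.
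6. Include wild type to show that mode A is detectable. Enter "mode A knockout" only when that control works and the unlabeled mutant lacks the mode.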